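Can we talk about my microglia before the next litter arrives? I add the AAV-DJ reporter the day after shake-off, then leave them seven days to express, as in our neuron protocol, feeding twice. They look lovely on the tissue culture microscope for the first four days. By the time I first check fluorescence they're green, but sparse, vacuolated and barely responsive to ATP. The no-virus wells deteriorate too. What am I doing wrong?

Most likely, you're waiting too long. AAV-DJ can express in cultured neonatal mouse microglia within one to two days, while yours still look healthy. Since the no-virus wells decline too, the main suspect is the week away from astrocytes, which supply CSF1 and other survival factors.

Next time, add the virus as usual and image two days later, finishing within four days of plating. Use half filtered glial conditioned medium or 10 to 20 ng/mL CSF1, with gentle half changes. Transduction varies between labs, so check fluorescence daily on your imaging microscope, expecting a dim, even signal, and test ATP responses alongside no-virus cells.

If they're still too dim, try adding the AAV-DJ to the mixed glial flask around days 7 to 10 and let it express there for a week, scaling up the dose because astrocytes take up vector too. Then shake off, plate and image at 24 to 48 hours.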